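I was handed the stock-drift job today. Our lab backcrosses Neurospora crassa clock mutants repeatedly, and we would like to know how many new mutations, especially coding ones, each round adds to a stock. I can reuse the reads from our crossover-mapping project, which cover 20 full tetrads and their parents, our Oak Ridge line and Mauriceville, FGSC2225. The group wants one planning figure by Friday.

Ordinarily I would average new mutations over all the spores, but that treats the parents as equally mutable, and these are not. Mauriceville has a naturally mutant rid gene and does very little repeat-induced point mutation (RIP). I expect a handful of changes per cycle in its genome and over a hundred in a proficient one. Because RIP happens while the nuclei are still separate, I cannot count on Oak Ridge to rescue it. My average would be about half of what our proficient stocks experience.

So I need competence established parent by parent. I will read both rid sequences and arrange a pilot cross if our own line remains in doubt.

Then I will compare each tetrad with the parents, log every 2:2 mutation once, and use neighboring polymorphisms to tell whose chromosome it arose on. Any 3:1 sites get their own list.

Calling is harder in repeats, so I need three bins: duplicates with over 65% self-alignment identity across at least 100 bp, their 400 bp flanks, and everything else. I will plant simulated mutations and divide each bin's count by its recovery fraction.

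Each parent's corrected sum divided by 20 is its rate. Unless both prove proficient, the planning figure is the proficient rate alone, unhalved, with Mauriceville on another line.

Its defect is thinly documented and could be partial, so I will examine both spectra. A working genome should have almost 90% of its mutations in duplicates, about 90% of them C-to-T or G-to-A, mostly in same-strand clusters.

I will tally coding hits from the annotation, because multiplying by the coding fraction would inflate them about tenfold. Friday's number stays provisional until we have several crosses, and it will not cover vegetative transfers.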